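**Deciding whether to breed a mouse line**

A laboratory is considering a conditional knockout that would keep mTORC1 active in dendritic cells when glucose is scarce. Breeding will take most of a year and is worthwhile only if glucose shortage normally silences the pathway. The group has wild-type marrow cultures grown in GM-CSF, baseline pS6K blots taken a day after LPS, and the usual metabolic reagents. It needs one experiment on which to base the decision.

Most people would first exchange glucose for galactose, see pS6K persist, and cancel the breeding. However, these cells respire enough in galactose to keep AMPK off and mTORC1 on, even though HIF1α disappears.

Instead, reduce glucose without supplying another sugar. After 8 hours of LPS in normal medium, wash the cells into 10, 2, 1 or 0 mM glucose with dialysed serum. Blot about 20 hours later, alongside a 20 nM rapamycin control. Falling pS6K with rising pACC in viable cells supports the premise for the mouse line.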